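Arginine treatment is used to bring condensed protein droplets back into solution. It works best soon after they form, probably because their contents keep reorganising. By the next day, the same addition may leave much of the protein undissolved, to be discarded in a spin.

A root sensitivity assay is meant to deliver a known dose of a chitin fragment. Root enzymes cut it into feebler pieces during exposure, so the plant seems less sensitive than it is. Both procedures depend on material that changes with time.

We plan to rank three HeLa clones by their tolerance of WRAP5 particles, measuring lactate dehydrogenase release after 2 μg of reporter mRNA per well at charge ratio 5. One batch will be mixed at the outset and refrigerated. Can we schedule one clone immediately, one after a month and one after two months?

Match the parts:

| Case | What changes | Misleading result |
|---|---|---|
| Droplets | Internal contacts probably rearrange | Arginine seems ineffective |
| Roots | Intact chitin declines | Roots seem insensitive |
| Particles | Free peptide probably declines | Later clones seem tougher |

The first clone could thus be wrongly ranked as the most fragile. Here, though, the change is useful and needs standardising rather than preventing.

Storage time is part of a WRAP5 formulation. On limited evidence, particles held mixed at 4 °C for 30–90 days cause far less leakage than fresh ones and still express well. Test all three clones together in every replicate. Give each both fresh and 30-day-old particles, check expression, and rank the clones separately at each age.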